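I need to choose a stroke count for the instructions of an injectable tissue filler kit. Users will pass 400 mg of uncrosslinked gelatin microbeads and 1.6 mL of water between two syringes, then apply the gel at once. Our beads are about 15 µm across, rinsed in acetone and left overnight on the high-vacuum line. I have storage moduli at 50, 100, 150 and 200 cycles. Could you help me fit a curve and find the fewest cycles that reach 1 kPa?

Rebuild the curve with air-dried beads before choosing a number. High vacuum slows gelatin's water uptake even without heat, and beads bond under shear only once their surfaces are hydrated. Your present curve probably includes strokes spent waiting for that, so it may overstate the mixing your kit needs.

Spread freshly washed beads thinly under ventilation for 24 hours at atmospheric pressure, 25 °C and about 25% relative humidity. Confirm stable mass and seal them with no final pump-down. A 20 µL water droplet should sink into the powder in about a second.

Repeat your series in triplicate at 25 °C and one cycle per second, keeping bead size and trapped air fixed. Read each modulus immediately at 1 Hz and 0.5% strain. Choose the lowest count that reliably clears 1 kPa, and write the drying conditions into the kit specification.

Give your existing stock 60 minutes in water before mixing. Evidence for the drying effect is limited to one porcine type A gelatin, so compare rested and unrested portions to see how much it matters for yours.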